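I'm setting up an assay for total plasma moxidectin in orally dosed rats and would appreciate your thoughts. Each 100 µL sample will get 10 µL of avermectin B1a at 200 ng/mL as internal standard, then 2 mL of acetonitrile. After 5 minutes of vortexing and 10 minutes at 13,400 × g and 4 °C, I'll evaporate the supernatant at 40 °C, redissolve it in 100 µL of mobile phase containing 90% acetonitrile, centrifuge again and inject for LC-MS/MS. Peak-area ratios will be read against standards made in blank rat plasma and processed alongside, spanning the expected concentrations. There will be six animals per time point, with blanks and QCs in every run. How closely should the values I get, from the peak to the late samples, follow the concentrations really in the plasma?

Acetonitrile denatures plasma proteins and disrupts lipoproteins, releasing lipophilic drugs into the solvent. Moxidectin is heavily bound in plasma, so one might wonder about losing it in the pellet, but it dissolves readily in acetonitrile, and twenty volumes with five minutes of vortexing should leave little behind. That much solvent is nowhere near saturation, so recovery should be similar at high and low levels. Your plasma standards undergo the same small loss, and the internal standard corrects for transfer variation.

Your values should therefore track total plasma moxidectin closely from the peak to the late samples, typically within about 15%, or 20% near the quantification limit. Go ahead with the single extraction.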